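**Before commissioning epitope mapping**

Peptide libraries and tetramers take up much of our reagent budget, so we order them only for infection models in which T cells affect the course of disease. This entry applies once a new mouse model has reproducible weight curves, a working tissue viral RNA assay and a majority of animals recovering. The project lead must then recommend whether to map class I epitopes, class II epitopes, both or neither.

1. **Start four arms together: isotype, anti-CD4, anti-CD8 and both.** This step matters most. T cells can do harm and can restrain one another, so mice with neither subset may fare significantly better than mice with only one. An unremarkable combined arm could make us cancel mapping that we need. Retain that arm because it exposes compensation or reversal.

2. **Base numbers on the single depletions.** If two thirds of controls live, allow about 25 per arm to detect a drop to 20%, and 70–80 for a drop to 40%. These give 80% power after correction.

3. **Set aside a few mice for flow cytometry.** Interpretation requires that the target subset is gone from the affected organ and the other subset's numbers are intact.

4. **Deplete through recovery, weigh daily and assay tissue near week three.** Early viral loads can look normal despite delayed clearance. Label late values as coming from survivors.

5. **Analyze every arm.** Apply log-rank tests against isotype at 0.05/3, plus corrected tests of combined against single depletions. To measure departure from additivity, calculate S(both) − S(anti-CD4) − S(anti-CD8) + S(isotype), where S is the fraction surviving. Its approximate standard error is the square root of the four S(1−S)/n terms summed.

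6. **Repeat any result in which one antibody is worse than two.** Such reversal rests on a single immunodeficient model, and several others lack it, so verify ours. Add histology, since more injury without more virus suggests immune damage. Measure early IgG and circulating interferon gamma, since CD4 loss can lower both.

7. **Make the recommendation from all readouts.** A survival shift in either direction justifies pursuing the subsets involved, with class II for CD4 and class I for CD8. Changes confined to weight or clearance support work on resolution. Recommend neither only when confidence intervals for all three depletions rule out effects we would care about.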